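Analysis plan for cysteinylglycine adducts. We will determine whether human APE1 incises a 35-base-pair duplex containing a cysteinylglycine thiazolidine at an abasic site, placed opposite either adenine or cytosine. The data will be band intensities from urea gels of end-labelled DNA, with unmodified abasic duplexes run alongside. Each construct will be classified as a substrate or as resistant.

A hasty analysis would label both constructs resistant after high enzyme doses failed at pH 7.5 and 10 mM MgCl2, where magnesium suppresses adduct incision. We will therefore also test pH 6.8 with 0.1 mM MgCl2, titrating APE1 through the expected plateau near 20 nM and extending slow reactions beyond 40 minutes.

Substrate status requires adduct loss above enzyme-free controls and a 3′-labelled fragment migrating behind the ordinary abasic product, showing retained peptide. Resistance requires negative results in both buffers with excess enzyme, prolonged incubation and a cleaved abasic control. Every classification will specify its buffer.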